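A solvent control is supposed to show that the liquid carrying a test chemical does no harm itself. In corals, dimethylformamide can pass on survival, colour and photosynthesis while causing the animals, by an unknown mechanism, to push out their digestive threads.

The error is one of logic. A verdict of harmlessness covers only those disturbances that produce the outcomes scored.

**Worked case**

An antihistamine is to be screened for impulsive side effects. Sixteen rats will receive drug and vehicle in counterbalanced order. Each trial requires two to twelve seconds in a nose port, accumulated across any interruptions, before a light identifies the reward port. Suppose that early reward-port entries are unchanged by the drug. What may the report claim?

This screen recognises a lapse only in its fullest form, so lesser forms will pass as normal. The early entry is the counterpart of coral bleaching, and the briefly abandoned hold that of the unscored threads. Should the drug increase only the latter, it would be wrongly cleared. Whether it does so must be measured.

As planned, the report may claim only that completed premature responses did not detectably change. A claim about impulsive action requires incomplete responses as an equal outcome, since they occur several times as often and can differ when entries do not. From the nose-port timestamps, identify each pre-cue exit followed by a prompt return without a reward-port visit. Set duration limits blind to treatment, divide counts by trials, and compare drug with vehicle on both measures, examining long holds separately.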